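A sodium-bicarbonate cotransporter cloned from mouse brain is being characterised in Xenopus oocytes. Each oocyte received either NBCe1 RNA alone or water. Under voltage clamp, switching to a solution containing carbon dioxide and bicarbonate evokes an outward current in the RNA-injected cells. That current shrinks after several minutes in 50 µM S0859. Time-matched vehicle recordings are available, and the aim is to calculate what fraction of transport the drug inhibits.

Begin with what the electrode adds together. At a fixed voltage, a cell could supply

I = I_NBC + I_background + g(V − E_GABA),

where g is its GABA-A conductance. Subtracting records taken with and without a drug isolates transport only if the other terms stay constant or are accounted for.

In neurons, the last term can spoil this subtraction. S0859 at 50 µM can drive g to zero within minutes in culture, although glutamatergic currents survive. A GABA-dependent result therefore needs a direct receptor test and an independent manipulation of the transporter.

These oocytes, however, were given only transporter RNA, and oocytes have no appreciable native GABA-A conductance. Thus g is zero throughout, the term drops out, and ordinary subtraction holds.

For each condition, take the bicarbonate-evoked current and subtract its counterpart in water-injected cells. This removes the background and leaves I_NBC. Define r = I_NBC,after/I_NBC,before. If rundown scales both groups equally, then r_drug = r_vehicle × (1 − f), which gives

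f = 1 − r_drug/r_vehicle.

Report f as the fraction of NBCe1 current inhibited at that voltage.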